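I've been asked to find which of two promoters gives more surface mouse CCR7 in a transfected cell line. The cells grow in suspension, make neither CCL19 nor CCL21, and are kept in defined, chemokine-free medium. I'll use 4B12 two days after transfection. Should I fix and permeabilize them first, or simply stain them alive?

I'm reading quantity from one binding site, and a covered site reads as a missing molecule. Aggregated proteins can similarly seem to lack their lipid anchor, probably because clumping buries it.

With node cells, bound CCL19 can hide surface CCR7 from 4B12. Reports conflict, so there I'd check by staining paired aliquots with and without a brief acid wash. But that requires a ligand, and neither these cells nor their medium supplies one. There is nothing to strip.

Permeabilizing would add internal receptor to a surface measurement. I'll stain live cells directly, with a viability dye and an untransfected control, and compare background-subtracted medians.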